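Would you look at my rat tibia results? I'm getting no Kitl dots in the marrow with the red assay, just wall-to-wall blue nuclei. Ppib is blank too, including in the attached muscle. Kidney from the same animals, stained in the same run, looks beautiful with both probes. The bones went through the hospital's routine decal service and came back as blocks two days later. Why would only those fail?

The decalcification almost certainly destroyed the RNA. A two-day turnaround for rat tibia implies acid, and routine hospital decalcifiers often contain hydrochloric or formic acid, which can damage RNA while leaving respectable morphology. Your kidney clears the probes and the run, and the blank muscle fits because it shared the bath with the bone. These slides therefore tell you nothing about Kitl expression.

Ask the hospital which solution they used and for how long. Surface decalcification during sectioning is worth asking about too, since deeper sections can escape that damage. If the whole bones went through acid, extra retrieval or protease won't restore them, and I'd spend at most one more Ppib run on these blocks.

For new bones, open the shaft or trim one end, and fix in 10% neutral buffered formalin for about 24 hours. Decalcify in at least 20 volumes of 10% EDTA, pH 7.4, at 4°C with agitation, changing it every two or three days. Allow roughly three to six weeks for adult tibia, checking by radiograph or with a needle. Submit them marked "already decalcified, no acid, including at the microtome." Carry a piece of kidney through the EDTA as a process control, and check Ppib and dapB before Kitl.

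If you only need marrow, fixing and embedding an extruded plug avoids decalcification altogether. If these blocks are all you have, try immunohistochemistry for Kit ligand, since proteins often survive acid better.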